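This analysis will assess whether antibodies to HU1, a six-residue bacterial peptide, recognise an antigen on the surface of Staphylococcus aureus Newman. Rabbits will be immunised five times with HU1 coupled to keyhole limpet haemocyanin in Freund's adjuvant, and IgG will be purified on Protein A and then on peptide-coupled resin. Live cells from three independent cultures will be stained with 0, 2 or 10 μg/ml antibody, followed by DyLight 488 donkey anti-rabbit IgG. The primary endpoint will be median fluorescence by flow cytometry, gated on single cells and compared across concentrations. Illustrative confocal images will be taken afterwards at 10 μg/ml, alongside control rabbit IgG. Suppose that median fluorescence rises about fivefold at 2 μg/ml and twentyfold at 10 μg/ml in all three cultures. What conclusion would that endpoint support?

Interpretation depends on which end of the antibody holds it to the cell. Newman displays Protein A, which binds the Fc region of rabbit IgG strongly, and also produces the IgG-binding protein Sbi. Our antibody is purified on Protein A, so we already know that it can bind this way. Peptide affinity purification enriches for HU1 recognition but leaves the Fc intact.

Almost any rabbit IgG would therefore be expected to give a large, concentration-dependent signal at 2 and 10 μg/ml. Agreement across three cultures would show only that the binding is reproducible. The zero-antibody sample measures autofluorescence and secondary antibody binding, and cannot reveal capture of the primary. Control rabbit IgG addresses the right question, but illustrative images at one concentration do not provide a quantitative comparison for the flow endpoint.

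We will therefore include control rabbit IgG at matching concentrations in the cytometry and repeat the staining in a Newman mutant lacking both spa and sbi. Alternatively, we can use F(ab')2 fragments with a Fab-specific F(ab')2 secondary. Specific recognition will require signal above the matched control that is reduced by soluble HU1 but not by a scrambled peptide.

On their own, the fivefold and twentyfold increases would support only the conclusion that Newman binds this rabbit IgG. They would not establish that the antibodies recognise a surface antigen, because Fc capture could account for the entire result.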